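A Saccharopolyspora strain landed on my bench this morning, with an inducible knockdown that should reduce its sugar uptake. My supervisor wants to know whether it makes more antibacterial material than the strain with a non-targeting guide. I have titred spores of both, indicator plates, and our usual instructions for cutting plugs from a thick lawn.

Crowding alone can push an actinomycete into making antibiotics, probably because food runs out. My knockdown imitates that same hunger, so a thick lawn might activate the reference strain and bury the difference. I'll compare them at roughly a thousand spores per dish instead.

The idea comes from limited Streptomyces work, with inconsistent results elsewhere, so I must test it here. I'll also plate tenfold and a hundredfold more, looking for steady growth with a quiet reference. Should the halos look alike, I'll examine extracts by LC-MS before dismissing the knockdown.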